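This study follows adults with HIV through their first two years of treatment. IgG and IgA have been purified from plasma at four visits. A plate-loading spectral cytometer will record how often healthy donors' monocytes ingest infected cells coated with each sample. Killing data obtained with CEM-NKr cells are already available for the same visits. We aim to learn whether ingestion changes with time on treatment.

**Targets.** The main analysis will use primary CD4+ T cells, activated with phytohemagglutinin for 48 hours and taken three to four days after infection. Batches qualify at 10–40% p24-positive viable cells.

**Rationale.** Keeping CEM-NKr would match the killing data, but killing requires only contact. Monocytes can fail to ingest this line, probably because it is too big to surround. Every visit would then read as background, falsely suggesting no change.

**Qualification.** Findings differ between laboratories, and the size explanation is unproven. Before thawing study samples, the analyst must titrate a known active antibody on both targets and confirm the timing.

**Acquisition.** We will coat 30,000 targets for 30 minutes at 37°C, add 90,000 labeled monocytes for three hours, and stain surface CD3 followed by intracellular p24. Antibody-free wells will define the p24 gate. Surface CD3 will flag attached targets.

**Endpoint.** We will subtract the matched irrelevant isotype's percentage of p24-positive monocytes from each sample's percentage, then compare visits within participants. Runs whose active control stays at background will be considered uninterpretable.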